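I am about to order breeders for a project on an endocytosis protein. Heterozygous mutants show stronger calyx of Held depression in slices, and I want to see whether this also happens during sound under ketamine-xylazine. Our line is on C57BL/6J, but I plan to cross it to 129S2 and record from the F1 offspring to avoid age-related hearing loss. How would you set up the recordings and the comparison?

Skip the cross. Use C57BL/6J littermates at 30–60 days, confirming their hearing with auditory brainstem responses. Neurons in those hybrids have roughly double the spontaneous rate, and sound barely depresses their inputs, probably because ongoing activity has already done so. Your phenotype could disappear.

Build the comparison around cells firing below 20 Hz in silence. Measure this in every recording, and budget for half to two-thirds being faster.

Use 4 s sweeps with two 400 ms, 80 dB SPL broadband bursts separated by 40–1280 ms. Quantify EPSPs by maximum rising slope, dividing the first burst's last 50 ms by the pre-sound mean. Plot the result against spontaneous rate and test genotypes within the slow and fast groups, since merging them can shrink the effect.

Slow wild-type cells should retain about 60% of their strength, with a recovery constant around 200 ms. Make sure spontaneous and evoked rates match across genotypes, because quieter mutants would look more depressed anyway.

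Support for the strain difference comes from few mice, so verify rates and depression in your first litter.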